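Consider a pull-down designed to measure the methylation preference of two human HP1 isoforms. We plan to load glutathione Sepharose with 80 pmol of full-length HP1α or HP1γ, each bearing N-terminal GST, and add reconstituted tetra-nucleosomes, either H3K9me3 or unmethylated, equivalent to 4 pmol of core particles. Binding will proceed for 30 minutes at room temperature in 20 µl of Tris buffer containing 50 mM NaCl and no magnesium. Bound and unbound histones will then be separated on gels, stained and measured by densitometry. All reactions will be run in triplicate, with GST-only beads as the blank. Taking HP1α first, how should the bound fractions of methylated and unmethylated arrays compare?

The reaction contains 4 µM HP1 and 0.2 µM core particles, corresponding to 50 nM arrays and 0.4 µM H3 tails. HP1 is in tenfold excess over tails, so bead capacity should not run out. A chromodomain binds H3K9me3 with a dissociation constant of roughly a few to tens of micromolar and binds the unmethylated tail far more weakly. With eight marks per array and HP1 concentrated on the beads, multiple contacts should give substantial capture within 30 minutes.

The basic hinge of HP1α also binds DNA, an interaction favoured at 50 mM NaCl. Unmethylated arrays will therefore probably bind above the GST-only blank. To erase the preference, however, this interaction would have to capture nearly all the arrays by itself. Hinge contacts are individually weak and much of the DNA is wrapped around histones, so partial capture is more likely. Methylated arrays receive the same DNA contacts plus the chromodomain contribution. For illustration, a fivefold gain in effective affinity would raise capture from 25% to about 60%.

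GST dimerisation could add avidity as well. However, full-length HP1α already dimerises through its chromoshadow domain, and immobilisation already makes the surface multivalent. The tag is identical for both substrates and does not recognise the mark, so it may shift absolute recovery but is unlikely to remove or reverse the preference. Without magnesium, the short arrays should remain soluble and fairly extended, leaving tails and linker DNA accessible to HP1α.

HP1α should therefore retain a clearly larger fraction of H3K9me3 arrays than unmethylated arrays, with a difference of around twofold to a few-fold as a rough expectation. Unmethylated binding should be appreciable and GST-only binding low. The ratio measures methylation preference under these conditions and will probably be smaller than the selectivity for isolated peptides.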